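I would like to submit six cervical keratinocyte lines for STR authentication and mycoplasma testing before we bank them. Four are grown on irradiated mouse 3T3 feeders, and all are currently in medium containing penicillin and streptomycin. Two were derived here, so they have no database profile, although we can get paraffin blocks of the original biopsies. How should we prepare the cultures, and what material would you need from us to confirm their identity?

For mycoplasma testing, grow all six lines without antibiotics for two weeks, then send about 1 ml of medium left on near-confluent cells for 48 to 72 hours. Include the 3T3 stock, since feeders can spread infection.

For STR profiling, remove feeders with a brief EDTA rinse and send about a million washed keratinocytes per line as frozen pellets, labeled with name and passage. Flag the feeder-grown lines, because residual mouse DNA can show in species tests, although it won't disturb human STRs.

Give us the sources of the four established lines for database comparison. For your own two, send three to five 10 µm sections per block, cut with a fresh blade, preferably from normal tissue. Paraffin DNA may give partial profiles, so include donor blood or earliest-passage cells if available.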